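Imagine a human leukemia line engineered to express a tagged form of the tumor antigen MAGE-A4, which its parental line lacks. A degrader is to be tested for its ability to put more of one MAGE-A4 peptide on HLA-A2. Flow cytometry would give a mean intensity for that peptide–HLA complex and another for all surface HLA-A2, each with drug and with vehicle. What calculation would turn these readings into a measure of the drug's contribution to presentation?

Most people would start by dividing the complex by total HLA-A2. To see what that yields, write the complex reading as background B plus true signal S. Stained antigen-free cells give B, so subtraction leaves S0 with vehicle and S1 with drug. The induction is S1/S0.

Call the corresponding totals T0 and T1. The normalized induction is (S1/T1)/(S0/T0), which equals (S1/S0)/(T1/T0). It therefore falls short by exactly the total's fold increase.

That increase cannot be assumed away. In mouse BMC-2 macrophages, degrading one antigen raises the presenting allotype's total, plausibly by supplying scarce peptides. This is unestablished in leukemia cells, but leaving T out of the calculation costs little. The drug adds S1 − S0, so its percentage of the treated signal is 100 × (1 − S0/S1).

Since a specific response can move T, specificity needs comparisons that the degraded epitope cannot reach: antigen-free cells, untagged MAGE-A4 and an allotype that does not bind the peptide. Report the percentage and T1/T0 separately, and conclude that the response is specific if those three stay unchanged.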